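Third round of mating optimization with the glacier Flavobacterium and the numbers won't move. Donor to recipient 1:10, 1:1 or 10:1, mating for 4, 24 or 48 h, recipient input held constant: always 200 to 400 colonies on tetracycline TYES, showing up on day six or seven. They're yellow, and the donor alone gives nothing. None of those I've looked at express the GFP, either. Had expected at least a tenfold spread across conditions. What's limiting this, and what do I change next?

Most likely these colonies aren't transconjugants. A count that ignores ratio and mating time but follows a constant recipient input, with late appearance and no GFP, points to recipient background. Tetracycline on TYES can let hundreds of plasmid-free F. psychrophilum colonies through in about a week, possibly through drug decay or incomplete inhibition, and your isolate may behave similarly. Yellow only tells you they're Flavobacterium, and a donor-only plate can't reveal this.

Run a parallel mating with the same donor lacking the plasmid, matching cell numbers, plates and incubation time. Similar counts mean your numbers say nothing about transfer. Meanwhile, restreak a dozen colonies on fresh tetracycline beside the parent and run plasmid PCR on the purified growth, since leftover donor DNA can give false positives. PCR-negative colonies that grow well are resistant mutants, while those that struggle were breakthrough. If they do carry the plasmid, check that GFP has a Bacteroidetes promoter.

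Next, change the marker. I'd use aac(6′)-aph(2″) with gentamicin, replacing the tetQ coding sequence but keeping its expression signals. In F. psychrophilum, 10 µg/ml selects cleanly, with transconjugants in three to five days. Test your isolate's sensitivity first, since many Flavobacterium strains are naturally resistant. Otherwise try ermF with erythromycin, usually around 100 µg/ml, or cfxA. Ordinary E. coli tetracycline cassettes generally don't work, and you need a replicon suited to the genus, such as that of pCP1.

If you must keep tetQ, measure the MIC at your actual plating density and temperature, and select at two to four times that, provided the control stays blank throughout. Use fresh plates, keep them dark, and plate tenfold and hundredfold dilutions too.

Once selection is clean, return to one condition: 1:1, washed log-phase cells, 24 hours at a temperature the isolate tolerates. Include F. johnsoniae as a positive control if you can, on a selection that works for it. If it works and your isolate gives nothing, suspect restriction or a replicon mismatch, and try a HimarEm transposon, which doesn't need to replicate.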